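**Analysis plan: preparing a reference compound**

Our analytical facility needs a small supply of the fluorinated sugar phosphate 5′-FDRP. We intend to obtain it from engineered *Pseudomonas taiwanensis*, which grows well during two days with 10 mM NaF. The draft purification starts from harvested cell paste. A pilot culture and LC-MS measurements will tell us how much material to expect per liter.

No liquid will be discarded until the product has been located. In the related *P. putida*, fluoride feeding leaves this charged compound mainly in the broth, so purifying cell paste could waste most of it. Healthy growth can mask fluoride-associated membrane damage, although export may also contribute.

Because our species may differ, we will calculate concentration times volume divided by recovery for broth, wash, and cells. Their sum per liter gives the yield, and purification will start from the largest pool. Propidium iodide staining against NaCl controls will check membrane integrity.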